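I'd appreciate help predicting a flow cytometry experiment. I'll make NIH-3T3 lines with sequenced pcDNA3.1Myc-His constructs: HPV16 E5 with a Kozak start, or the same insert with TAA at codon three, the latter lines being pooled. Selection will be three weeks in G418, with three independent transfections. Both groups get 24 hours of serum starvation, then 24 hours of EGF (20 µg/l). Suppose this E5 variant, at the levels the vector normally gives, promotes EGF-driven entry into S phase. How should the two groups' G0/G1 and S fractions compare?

The prediction depends on whether the EGF lasts and whether the harvest catches the responding cells. At 20 µg/l, EGF is about 3 nM, so 2 ml holds roughly 4 × 10¹² molecules. A few hundred thousand cells with roughly 10,000 receptors each offer only a few billion sites, and even dozens of rounds of internalisation would consume little of the supply. This dose occupies much of the receptor pool, but occupancy need not saturate the growth response. EGF alone usually recruits only some starved NIH-3T3 cells, leaving room for E5 to act.

Timing is tighter. Quiescent cells begin entering S phase roughly 12 to 16 hours after stimulation and remain there for about 8 hours, so the earliest will be in G2/M by 24 hours. Erasing or reversing the difference would require the extra E5 responders to move through as an early, tightly synchronised wave. Entry with EGF alone is usually spread over many hours, so some spillover into G2/M is much more likely than loss of the effect.

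The stop at codon three should prevent E5 production while matching the vector, transcript and G418 exposure. Pooling those lines averages their integration effects.

The E5 lines should therefore show a lower G0/G1 fraction and a higher S fraction than the pooled controls, possibly with more G2/M cells too. The size cannot be derived from the information given, but a modest shift is plausible. Reporting S plus G2/M alongside S will capture responders that have already finished replication.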